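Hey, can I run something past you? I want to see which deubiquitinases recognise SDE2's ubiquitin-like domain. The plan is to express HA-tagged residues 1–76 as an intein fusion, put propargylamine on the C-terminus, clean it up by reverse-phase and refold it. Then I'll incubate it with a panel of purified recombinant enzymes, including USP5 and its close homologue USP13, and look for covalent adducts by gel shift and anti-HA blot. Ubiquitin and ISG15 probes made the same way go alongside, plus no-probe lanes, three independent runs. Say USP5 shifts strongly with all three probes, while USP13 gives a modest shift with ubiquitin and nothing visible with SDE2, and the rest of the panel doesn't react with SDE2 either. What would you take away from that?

An adduct means that the enzyme binds the domain and positions its C-terminus at the catalytic cysteine. USP5's strong shift also shows that your refolded SDE2 probe works. I wondered whether USP13 might be missing a cellular partner, but it reacts with ubiquitin in the same conditions, so it is catalytically competent. An SDE2-specific helper would be speculative and wouldn't alter this comparison of purified enzymes. Its ubiquitin shift is modest, though, so read the blank lane as no detectable reaction.

I'd conclude that USP5 directly recognises SDE2's ubiquitin-like domain, as well as ubiquitin and ISG15, and is the only enzyme in your panel that detectably does so.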